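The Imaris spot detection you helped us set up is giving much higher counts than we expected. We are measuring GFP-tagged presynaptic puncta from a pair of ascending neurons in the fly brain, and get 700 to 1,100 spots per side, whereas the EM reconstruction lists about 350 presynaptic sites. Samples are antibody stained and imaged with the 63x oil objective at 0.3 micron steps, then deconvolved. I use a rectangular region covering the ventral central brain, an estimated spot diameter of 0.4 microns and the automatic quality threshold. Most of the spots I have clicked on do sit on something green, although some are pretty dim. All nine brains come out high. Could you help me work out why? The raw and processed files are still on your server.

My best bet is that the automatic threshold is accepting dim background within that large box. It is derived from the candidate spots, so it cannot tell synapses from antibody speckle, and deconvolution can sharpen both into convincing puncta. I haven't looked at the files, but I would check these in order on one brain:

- The region may include too much. Display all the spots over the arbor and see how many lie away from it. Mask the neurons using a membrane channel if you have one, or draw a surface by hand, excluding other labeled cells.
- The threshold may be too low. Run the same numerical threshold on neuropil without labeled branches, or ideally on the same region of an identically processed brain carrying the reporter but lacking the driver. Raise it until that control is nearly free of dim speckle, then check that the retained puncta are visible in consecutive raw slices.
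- Single puncta may be counted repeatedly. Look in side view for spots stacked in z. If you find them, turn on PSF elongation modeling and start near 0.5 microns in xy and 1 micron in z, adjusting to your measured puncta. Check that the voxel sizes survived deconvolution too.
- The comparison may be unequal. Confirm that 350 means presynaptic sites in the same territory, and whether it is per neuron or per side. If both neurons project bilaterally, each side includes sites from both. An incomplete reconstruction will also undercount.

The tag matters as well. Brp-short puncta approximate active zones, whereas synaptotagmin or synaptobrevin tags label vesicles, including those in transit, and will not match EM counts one for one. If you use the combined UAS-DenMark, UAS-syt-eGFP stock, it may also give stray green staining in the subesophageal zone, inside your box, which would inflate every brain's count. Your stock may not do this, so check a few driverless brains. If they show it, count only puncta that follow your neurons' branches in single slices and clearly exceed the controls at that location.

Settle the settings against hand counts in three or four small volumes from different brains, without tuning toward 350. Then apply them to all nine, provided acquisition was the same. If careful hand counts are also high, suspect the marker or the EM comparison, and report GFP puncta above background as a relative measure. For absolute counts, use endogenously tagged Brp, such as STaR.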